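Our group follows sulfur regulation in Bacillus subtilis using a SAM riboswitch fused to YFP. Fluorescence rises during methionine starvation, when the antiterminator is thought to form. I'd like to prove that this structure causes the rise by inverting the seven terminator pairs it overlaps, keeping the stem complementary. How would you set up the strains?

I would invert one pair, then two, and so on, starting separately at each edge of the overlap. Inverting all seven risks constant fluorescence: four near the loop can already compromise termination, even though complementarity, GC content, and the U-tract survive.

That limit isn't established for your leader, so give each strain a partner lacking the aptamer and the antiterminator's upstream half. Reject designs whose partner is clearly brighter than the equivalently trimmed wild type. Among the rest, the least altered switch that remains dim during starvation is your best evidence.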